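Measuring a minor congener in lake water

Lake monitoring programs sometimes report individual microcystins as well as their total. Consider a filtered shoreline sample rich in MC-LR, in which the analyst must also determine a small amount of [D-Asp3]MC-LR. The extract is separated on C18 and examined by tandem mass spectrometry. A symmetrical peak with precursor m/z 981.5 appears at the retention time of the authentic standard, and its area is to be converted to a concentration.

That peak may contain several compounds. Isomers missing a methyl from the Adda backbone can accompany MC-LR and coelute with [D-Asp3]MC-LR. Because they share the customary fragments at 135.1 and 213.1, they raise the result even when retention time and ion ratio look correct. Choose fragments that reveal where the methyl is missing. Use 981.5 → 539.3 for quantitation and 981.5 → 375.2 for qualification. Also acquire 553.3 and 361.2, the corresponding fragments of the interfering isomers, each displaced by 14 Da. Their presence is sample dependent, so inspect these traces in real extracts.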